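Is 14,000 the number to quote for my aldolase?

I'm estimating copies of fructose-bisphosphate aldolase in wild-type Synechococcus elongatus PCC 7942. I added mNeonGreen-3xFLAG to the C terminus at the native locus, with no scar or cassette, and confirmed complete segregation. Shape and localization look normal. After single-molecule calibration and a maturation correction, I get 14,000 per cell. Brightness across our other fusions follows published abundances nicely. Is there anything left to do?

Quote 14,000 for the tagged strain and roughly 28,000 as your wild-type estimate.

In S. elongatus, expect this fusion to be about half as abundant as the untagged protein. Neither a clean edit nor a central metabolic role prevents that. Your corrections account for molecules that are present, while the agreement with published trends would survive a loss shared by all your strains.

Use wild-type copies = tagged copies/r, taking the abundance ratio r as 0.5 until you measure it. Label that as an assumption, because it rests on few proteins. Yours could lose more, or none.

For a firm number, grow both strains together in about four replicates each and compare their shared aldolase peptides by whole-cell mass spectrometry. Scale to the overall proteome, since an interacting protein may have dropped too. The tagged signal divided by the wild-type signal is your r.

Also run a western to exclude free mNeonGreen, and compare your estimate directly with any absolute count from untagged cells grown similarly.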